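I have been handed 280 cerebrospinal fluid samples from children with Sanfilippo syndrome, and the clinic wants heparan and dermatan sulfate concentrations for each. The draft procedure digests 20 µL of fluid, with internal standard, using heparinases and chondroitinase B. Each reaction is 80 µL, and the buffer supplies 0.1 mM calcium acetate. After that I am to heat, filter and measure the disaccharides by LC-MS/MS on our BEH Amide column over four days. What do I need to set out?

The calcium in that buffer is headed straight for an amide column. Heating stops the enzymes, but free calcium passes through an ultrafilter, and even dilute digests like mine reportedly spoil BEH Amide separation quickly unless EDTA is added. Merging isomers could inflate my later results.

I will therefore bring each finished digest to 2.5 mM EDTA. With 50 mM stock, that takes 80 × 2.5 / (50 − 2.5) = 4.2 µL. It cannot go in sooner, because the enzymes use calcium. This dose comfortably covers the fluid's own calcium and magnesium too.

Next I will seal, heat at 95 °C for 10 minutes, centrifuge at 3,400 × g for 5 minutes, and spin the supernatant through 30 kDa regenerated cellulose. Polyethersulfone and polypropylene plates can shed PEG-like polymers. The filtrate gets an equal volume of acetonitrile in glass inserts. Calibrators and blanks follow the same route.

The column protection is one laboratory's unquantified observation, with calcium the presumed cause, so I will follow retention, peak width and isomer resolution in a pooled control all four days.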